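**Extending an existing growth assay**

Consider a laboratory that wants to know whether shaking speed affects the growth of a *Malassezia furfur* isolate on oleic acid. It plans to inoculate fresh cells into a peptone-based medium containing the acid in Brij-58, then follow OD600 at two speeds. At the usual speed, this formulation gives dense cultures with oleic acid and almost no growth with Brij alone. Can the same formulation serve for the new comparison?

A fatty acid carrier is suitable when cells grow strongly with the acid and poorly without it. This formulation already meets both conditions, with the very isolate and medium that will be used.

Trouble arises in a different setting. When *Malassezia* is starved of lipid and placed in minimal medium, it can fail to grow on a usable fatty acid supplied in Brij-58. The reason has not been established. New assays therefore start with 1 mM acid in 1% Tergitol NP-40. That preference gives no grounds for replacing Brij where it already delivers strong, fatty-acid-dependent growth, and a change would make the new curves harder to compare with the laboratory's earlier ones.

The experiment needs only the ordinary controls. Divide one inoculum between the two speeds, keeping the temperature, volume and vessel the same. At each speed, include cultures with Brij alone, since carried-over lipid may support slight growth, and cell-free blanks for each supplement. Subtract the blanks and confirm growth under the microscope. The laboratory should keep Brij-58 and compare the curves as planned.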